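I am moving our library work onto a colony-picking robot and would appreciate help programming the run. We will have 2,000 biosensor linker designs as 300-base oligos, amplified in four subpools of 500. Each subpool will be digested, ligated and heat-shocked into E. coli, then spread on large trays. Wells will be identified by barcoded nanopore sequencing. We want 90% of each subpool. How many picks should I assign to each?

Most people would sequence the four amplicons, simulate random draws, and enter the results into the robot, perhaps with some extra for safety. That gives a best case. The robot samples colonies, and your cloning route leaves designs less evenly represented in colonies than in the amplicon, even at equal length. The resulting overestimate runs from around ten percentage points to nearly half a pool. A standard safety factor cannot cover that, because a robot adding picks mostly collects more copies of the common designs.

Here is what I would do for each subpool.

1. Spread extra trays from the same transformation. Scrape far more colonies than the robot will pick, and refrigerate the untouched trays.
2. Extract the plasmids and sequence them together with the matching amplicon, using as few additional PCR cycles as you can.
3. Assign reads to designs and trim the two data sets to equal depth. Any design without reads counts as missing.
4. Simulate increasing numbers of picks from both. Allow for mutant inserts and for mixed wells, including those from touching colonies.
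5. Find where the colony curve reaches 450 distinct, correct designs. Regard this as an estimate, since read share also depends on colony size and plasmid yield.

If a subpool reaches 450 only on its amplicon curve, hold it back and reclone. You will know that it is skewed, but these data will not identify the reason. I would first merge several fresh ligations and transformations, aiming for many more independent transformants than picks, and scrape and sequence again. After that I would try a small new synthesis of the depleted designs. Both are reasonable attempts that have yet to be validated.

For every subpool that passes, load its saved trays and give the robot that subpool's own colony-based count.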